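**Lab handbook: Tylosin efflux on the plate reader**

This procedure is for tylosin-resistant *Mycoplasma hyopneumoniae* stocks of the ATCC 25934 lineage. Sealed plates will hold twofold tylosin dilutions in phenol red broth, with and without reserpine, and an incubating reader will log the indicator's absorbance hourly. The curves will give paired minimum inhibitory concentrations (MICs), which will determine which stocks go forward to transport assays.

1. Use reserpine at 5 µg/mL, which leaves growth normal yet reveals large MIC shifts. The customary 20 µg/mL inhibits this lineage without antibiotic, so absorbance readings could falsely suggest efflux.
2. Equalize solvent across both series. Reserpine is the probable inhibitor, but its solvent has not been excluded.
3. Check tolerance before changing lineage or broth, because these effects are established in one medium.
4. Include reserpine-only, solvent-only and untreated wells to expose delays. If they turn together, forward stocks whose MIC reproducibly falls at least fourfold.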